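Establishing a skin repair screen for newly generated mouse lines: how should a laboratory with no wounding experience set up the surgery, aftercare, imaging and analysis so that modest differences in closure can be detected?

I'd use splinted excisional wounds, piloted on wild types to learn the technique and estimate variance.

1. Arrange ethical approval and veterinary training.
2. Compare sex-matched littermates aged seven to nine weeks, initially budgeting 10 to 12 per genotype.
3. Have one blinded surgeon make two 5 mm dorsal wounds aseptically under isoflurane. Glue and suture silicone rings to limit contraction, then cover with Tegaderm.
4. Provide warmth, buprenorphine and daily checks. Keep analgesia and housing constant, since both affect healing. Bupivacaine at the wound can slow early closure and hide genotype differences, even when every mouse gets it. Evidence is mixed, so pilot it against saline before including it.
5. Photograph on day 0 and every two days, with fixed height, lighting and ruler.
6. Trace blind, excluding wounds after splint failure. Normalise to day 0, average per mouse and compare area under the curve, adjusting for cohort.

Confirm hits in a fresh cohort with histology.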